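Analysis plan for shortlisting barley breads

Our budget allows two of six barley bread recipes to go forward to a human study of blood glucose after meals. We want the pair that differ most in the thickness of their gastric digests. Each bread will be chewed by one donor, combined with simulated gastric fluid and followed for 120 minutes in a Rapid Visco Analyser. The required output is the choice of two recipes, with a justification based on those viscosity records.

Base the shortlist on runs made with the standard paddle in a baffled cup. Attach three plastic strips, each 1 × 1 × 50 mm, vertically and 120° apart, leaving a gap of about 1 mm. Without them, a cohesive bolus can circle with the paddle, and we might select breads for how their lumps drag instead of how thick their digests become.

First confirm that the paddle clears the strips, that they survive warm acid and that no lump rides around. Then run randomised triplicates at 12.5% solids, pH 3, 37 °C and 120 rpm, logging every second.

Select the recipes with the highest and lowest final baseline viscosity, provided their difference clearly exceeds replicate scatter. These values are comparative because the geometry has changed. Separately, report when spikes cease in each unsmoothed trace. They probably reflect fragments catching at the baffles and so suggest relative disintegration speed, which same-day wet-sieving of neutralised digests will check. Neither measure alone predicts glucose release, so the shortlist will make no claim about glucose response.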